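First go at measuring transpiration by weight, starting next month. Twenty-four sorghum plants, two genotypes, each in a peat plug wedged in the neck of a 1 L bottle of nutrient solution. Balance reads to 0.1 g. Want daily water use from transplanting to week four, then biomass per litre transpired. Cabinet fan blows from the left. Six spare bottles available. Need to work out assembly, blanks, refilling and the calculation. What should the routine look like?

Weigh each whole bottle daily, using all six spares as plantless blanks.

1. Wrap bottles in foil and cover plugs with film, snug around the stems, since wet peat evaporates. Leave a pinhole vent, with roots submerged and plugs above the solution.
2. Arrange six blocks from left to right, each with two plants per genotype and one identically assembled blank. Roots clinging together can wick solution into plugs while blanks dry, so evaporation gets counted as transpiration. If planted plugs stay wet, give the blanks cotton wicks.
3. Dry and weigh extra seedlings for starting biomass.
4. Weigh at the same hour, refill to starting weight by syringe, and reweigh. Replace solution weekly, weighing before and after.
5. Daily transpiration is yesterday's refilled weight minus today's weight before refilling, minus that block's blank loss.
6. Dry shoots and roots at 65 °C to constant weight. Divide biomass gained by litres transpired (1,000 g per litre).

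Check beforehand that your balance takes a full assembly.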